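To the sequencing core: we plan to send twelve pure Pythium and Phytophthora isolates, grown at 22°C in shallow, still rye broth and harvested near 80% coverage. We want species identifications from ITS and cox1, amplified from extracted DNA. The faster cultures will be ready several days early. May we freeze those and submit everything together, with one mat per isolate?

Harvesting by size leaves nutrition unknown, which matters whenever a measurement depends on what cells are busy making. Fibroblasts given less glucose, for example, reportedly build less labelled lipid from a galactose tracer, probably because they're undersupplied. Your mats may well be growing with almost no free amino acids left, and for expression work we'd ask you to stage them by spent-broth assays.

To mislead you, though, that shortage must be able to change the readout. You're reading the order of bases in two markers, which is the same in hungry and fed mycelium. Harvest at 80% as planned, freeze one mat per isolate, and send them together.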